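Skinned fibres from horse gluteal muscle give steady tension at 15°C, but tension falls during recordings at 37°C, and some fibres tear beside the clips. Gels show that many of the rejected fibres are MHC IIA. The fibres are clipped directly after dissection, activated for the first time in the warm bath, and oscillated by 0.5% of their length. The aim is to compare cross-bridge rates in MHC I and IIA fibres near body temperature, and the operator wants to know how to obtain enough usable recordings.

Suspect the attachment and the imposed movement first. It is tempting to blame heat and either cool the bath or mount far more fibres. However, human MHC I and IIA fibres both tolerate about three minutes of maximal activation at 37°C, with only around 5% lost, given fixed ends, a cool first activation and tiny length changes. Cooling alters the kinetics you want, while oversampling leaves any damage uncorrected.

Make all of these changes together, because it is not known which matters most.

1. Apply dye-marked glutaraldehyde at both ends, 1–2 mm apart, and seat fresh T-clips on the dyed regions.
2. Confirm that solutions contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Set sarcomere length, activate maximally once at 15°C, relax, and reset it. The human setting is 2.65 µm, so check that it suits your muscle.
4. Take 1–2 minutes to reach 37°C in relaxing solution. Reset the force baseline and pass through low-EGTA pre-activating solution.
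5. Reduce the amplitude tenfold, to 0.05% of fibre length. Read plateau tension in up to four randomly ordered solutions, then repeat the order without relaxing, sweeping 3–200 Hz for about 40 seconds in each.
6. Fit the complex modulus to Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω). Here ω is angular frequency, α = 1/s, and 2πb and 2πc are the rates of force production and detachment.
7. Compare tension before and after every sweep. Discard fibres that drop over 10% or fit poorly.

The human benchmark rests on limited evidence from healthy thigh muscle and is unconfirmed in horses. Run a small batch and count losses by type and solution, keeping MHC IIX separate because it may behave differently. If exclusions remain clearly above 12%, recheck fixation and handling before lowering the temperature.

For n usable fibres of a type, test n/[(1 − your exclusion fraction) × that type's share on your gels], and use the larger of the two totals.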